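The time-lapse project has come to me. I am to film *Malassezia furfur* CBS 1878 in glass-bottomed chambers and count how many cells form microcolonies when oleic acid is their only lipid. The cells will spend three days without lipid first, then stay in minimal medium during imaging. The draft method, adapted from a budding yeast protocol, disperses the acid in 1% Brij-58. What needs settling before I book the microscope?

The detergent matters most. These are starved cells in minimal medium, where this strain can fail to grow on oleic acid in Brij-58. Watching them through a microscope does not change that, and I could film three days of idle cells and wrongly blame the acid. The reason for the failure is unknown, so I have no grounds to think that adding more acid would fix it.

Tergitol NP-40 supports growth with oleic acid and does not support it alone. I can warm and filter a stock of 10 mM acid in 10% Tergitol, then dilute it tenfold into the chamber medium.

I also need a chamber with Tergitol and no acid. A few buds might be made from lipid that the cells brought with them, so only microcolony formation above that background will count. A chamber of modified Dixon medium will tell me whether the cells can grow on the stage at all.

I will rewrite the method for 1 mM oleic acid in 1% Tergitol and book all three chambers at 33°C.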